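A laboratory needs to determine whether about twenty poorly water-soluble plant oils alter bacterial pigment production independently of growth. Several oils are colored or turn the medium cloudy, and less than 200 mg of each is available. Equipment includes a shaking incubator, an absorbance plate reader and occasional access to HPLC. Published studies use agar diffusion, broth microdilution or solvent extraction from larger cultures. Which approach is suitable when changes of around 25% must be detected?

Use broth microdilution, but extract the pigment before measuring it. Direct readings confuse pigment with oil color and turbidity, agar diffusion is too imprecise for poorly soluble oils, and larger cultures consume too much material.

Grow 0.5 to 1 mL cultures in shaken deep-well plates, starting with four twofold dilutions from 0.5 mg/mL and a constant 0.5 to 1% DMSO. Duplicate wells on three separate days use under 10 mg of each oil. Include vehicle controls, a known inhibitor and cell-free oil blanks at every concentration. For volatile oils, use capped glass vials with generous headspace, since vapor affects neighboring wells.

Pellet and wash the cells, then extract with a suitable solvent, such as ethanol for violacein or acidified ethanol for prodigiosin. For secreted pigments, extract the supernatant. Divide pigment absorbance by the OD of washed cells, and confirm hits by viable counts at two harvest times, because delayed growth can mimic inhibition.

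Run a pilot with controls first. With 10% variation between independent cultures, about four replicates will detect a 25% change in a single comparison, so retest screening hits in fresh experiments. Reserve HPLC for those hits and for oils whose color carries into the extract.

If your pigment is pyoverdine, plates can hide inhibition, possibly through poor aeration. Before calling an oil inactive, retest its highest dose that leaves growth normal in shaken 50 mL flasks holding 5 mL, with their own vehicle controls. Three replicates need under 8 mg.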